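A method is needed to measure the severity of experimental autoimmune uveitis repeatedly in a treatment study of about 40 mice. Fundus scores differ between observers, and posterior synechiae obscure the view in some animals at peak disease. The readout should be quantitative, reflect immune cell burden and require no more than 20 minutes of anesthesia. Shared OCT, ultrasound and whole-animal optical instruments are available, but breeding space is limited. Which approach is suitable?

Bioluminescence imaging of luciferase-expressing immune cells is the best fit, because it needs no clear view through the pupil. To avoid breeding, induce disease by adoptive transfer from a few purchased, strain-matched luciferase donors. Immunize them with IRBP peptide, restimulate their lymphocytes for three days, and transfer roughly five million cells per recipient. This reports donor T cell burden. If active immunization or total leukocyte burden matters, use luciferase bone marrow chimeras, allowing eight weeks for reconstitution.

Inject 150 mg/kg luciferin intraperitoneally while the mouse is awake, induce isoflurane about eight minutes later, and image each side of the head for three to five minutes. Measure flux in fixed ocular regions, excluding the cervical nodes, at baseline and twice weekly.

Pilot six to eight mice against ocular flow cytometry first, including eyes with synechiae, since a pigmented iris and small pupil reduce the signal. Albino recipients help if they develop adequate disease.

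Luminol at 200 mg/kg needs no reporter, but measures myeloperoxidase activity and may be too dim in this model. Masked OCT vitreous cell counts are the best fallback, although synechiae obstruct OCT too, while ultrasound mainly shows gross structural damage. Record obscured eyes explicitly, because dropping them removes the worst disease and biases the treatment comparison.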